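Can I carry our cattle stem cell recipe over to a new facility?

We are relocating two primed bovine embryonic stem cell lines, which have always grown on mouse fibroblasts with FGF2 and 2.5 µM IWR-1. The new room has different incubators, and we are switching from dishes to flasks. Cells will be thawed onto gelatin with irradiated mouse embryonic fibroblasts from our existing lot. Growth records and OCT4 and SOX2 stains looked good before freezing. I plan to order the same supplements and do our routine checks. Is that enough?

A hasty answer that any new setup is a chance to drop IWR-1 could cost you your undifferentiated cultures. In your flasks, expect withdrawal to cause loss of OCT4 and SOX2 within four to five passages.

The requirement comes into question when the feeders go away. On vitronectin with FGF2 and Activin A, established bovine cells can retain both markers without IWR-1 for at least four passages, unless WNT is deliberately activated. The likely explanation is that feeders supply the WNT being countered, although that source is inferred. After such a move, you would cross IWR-1 withdrawal with a challenge by the WNT activator CHIR99021. Other groups' feeder-free results are mixed, so check your own lines if you ever take that route.

You, however, are thawing onto the same lot of mouse fibroblasts. New flasks and incubators do not remove their signals, so your plan is right.

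1. Plate the feeders at your usual density per square centimeter, scaling their number and the medium volume to the flask area.
2. Prepare your existing medium with its usual FGF2 and 2.5 µM IWR-1.
3. Thaw one vial of each line, keeping the rest in reserve. Add 10 µM Y-27632 at seeding to help survival.
4. Feed and split on your normal schedule, including IWR-1 at every medium change and providing fresh feeders at each passage.
5. Once the cells have recovered and gone through several passages, compare growth, colony appearance and OCT4 and SOX2 staining with your earlier records.
6. Complete your routine mycoplasma and karyotype checks, then freeze a working stock at the new site.

If the cultures match your records, carry on. This relocation gives you no reason to run a withdrawal experiment.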